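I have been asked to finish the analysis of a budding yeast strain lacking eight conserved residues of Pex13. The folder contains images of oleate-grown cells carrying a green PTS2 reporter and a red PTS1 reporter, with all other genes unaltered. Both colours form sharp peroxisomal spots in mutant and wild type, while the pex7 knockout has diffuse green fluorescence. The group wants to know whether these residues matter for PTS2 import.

What would I see if Pex7 recycled badly? I might see exactly these pictures, because spare Pex7 and new synthesis could keep delivering cargo. The knockout tells me only that some Pex7 is needed, so I must retest with less.

I will put a tetracycline-responsive riboswitch just before the PEX7 start codon in both strains. All cultures, controls included, will get 250 µM tetracycline during 16 hours of oleate induction. Using a functional small tag, I will blot for a similar, roughly tenfold reduction in both. If wild-type import fails, I will ease the repression.

Then I can compare peroxisome-to-cytosol ratios at each level. A green gap that opens while red stays normal would mean the residues are required when Pex7 is limiting.

That could reflect poor entry or poor return, so I also need to locate Pex7 at native expression. I will clear lysates at 2,000g and pellet at 20,000g. Mutant pellet enrichment that depends on Pex18 and Pex21 would suggest trapping. For now, I can write only that no defect was detected at native Pex7 levels.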